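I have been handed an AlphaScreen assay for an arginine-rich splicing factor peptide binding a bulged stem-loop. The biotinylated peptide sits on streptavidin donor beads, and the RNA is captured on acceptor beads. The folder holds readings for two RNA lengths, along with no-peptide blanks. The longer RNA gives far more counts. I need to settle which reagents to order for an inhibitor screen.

I cannot choose from counts alone, because streptavidin capture and extra RNA may both support nonspecific signal that would hide inhibitors. For each configuration, I will substitute bulge-deleted RNA and arginine-substituted peptide separately, looking for a fall toward background. Unlabeled wild-type partners must compete, and unlabeled mutants must not. If the signal persists, I will try FLAG capture with the short RNA and retest, since merely moving the biotin may not help. The precedent is only Tat-TAR TR-FRET, so these controls must decide for my beads. I will order whichever version passes, even the dimmest.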